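A catalytically dead phosphatase is meant to reveal whether a cell needs the enzyme's activity or merely its presence. Yet a mutant inactive on artificial substrates can still process its natural partner, possibly aided by additional contacts. Inactivity in a convenient test can conceal enough function for the real task.

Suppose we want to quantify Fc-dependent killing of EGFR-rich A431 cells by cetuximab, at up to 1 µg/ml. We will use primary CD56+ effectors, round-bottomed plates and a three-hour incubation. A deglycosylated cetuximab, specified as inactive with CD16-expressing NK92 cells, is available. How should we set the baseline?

NK92 is our convenient test, and primary cells may reveal what it misses. If so, subtracting the deglycosylated signal would understate Fc-dependent killing.

Deglycosylated trastuzumab, though roughly 200-fold weakened, reaches about 40% of its parent's lysis with primary cells at this dose. For cetuximab that is grounds for suspicion, so handle the preparation as a weak antibody until checked.

1. Set the baseline with effectors and targets without antibody.
2. Titrate both forms tenfold from 0.0001 to 1,000 ng/ml in each donor.
3. At the top dose, compare the deglycosylated form with equimolar F(ab')2, which should kill less if Fc activity remains.
4. Accept it as a negative control only where it matches baseline.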